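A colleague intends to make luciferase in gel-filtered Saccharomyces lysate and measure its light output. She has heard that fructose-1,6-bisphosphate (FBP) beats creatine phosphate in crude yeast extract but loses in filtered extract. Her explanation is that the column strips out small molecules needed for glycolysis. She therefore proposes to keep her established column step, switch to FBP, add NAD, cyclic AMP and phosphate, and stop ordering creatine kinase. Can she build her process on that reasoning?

Her explanation is possible, but too uncertain to build on. FBP's roughly twofold advantage is known for crude Pichia pastoris DSMZ 70382 lysate making green fluorescent protein. The opposite ranking in filtered lysate is not a like-for-like comparison, so reporter, readout or batch could account for it. Even if the column is responsible, creatine phosphate might simply work worse in crude extract, perhaps through a shifted magnesium optimum.

Nor should she count on the supplements to rescue FBP. In crude Pichia lysate, 0.33 mM NAD lowers yield, while cyclic AMP and phosphate bring no detectable benefit.

FBP does work in Saccharomyces lysate, so it deserves a direct comparison. She should desalt half of one preparation, leave the rest crude and match their concentrations. On one plate, she should run FBP and creatine phosphate with its kinase in each half, using her luciferase template, a few magnesium levels, triplicate wells and no-template controls. She should keep the kinase in stock, omit the three supplements and adopt the pairing that makes the most luciferase.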